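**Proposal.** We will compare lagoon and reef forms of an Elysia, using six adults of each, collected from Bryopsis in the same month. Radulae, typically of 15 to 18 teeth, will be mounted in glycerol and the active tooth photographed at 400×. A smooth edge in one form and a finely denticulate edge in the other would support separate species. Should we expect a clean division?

**Review.** This design measures one copy of a repeated structure per individual. Such sampling always assigns each individual a tidy state, even when its other copies would contradict it. Here most teeth go unexamined, and light optics may miss fine denticles on the remaining one. Both omissions favour "smooth", so an apparent division could support a spurious species.

I would not predict a clean result. One Elysia radula can contain both states, with denticles on an old descending tooth despite a smooth active tooth. The few known examples establish neither frequency nor cause.

Please substitute scanning electron microscopy of all accessible, fully formed teeth in both limbs. Record positions, and report how many scorable teeth are denticulate per limb and animal. Illustrate any mixture as a finding, and in that event base the species decision on reproductive anatomy, dorsal sinuses and DNA as well.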